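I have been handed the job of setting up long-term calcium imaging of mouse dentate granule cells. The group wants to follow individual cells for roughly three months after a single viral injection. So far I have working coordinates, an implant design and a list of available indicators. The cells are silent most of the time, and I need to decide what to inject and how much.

My instinct is to buy the most sensitive sensor, but what will months of expression do to these cells? They restrain excitation entering the hippocampus, and abundant GCaMP6s or jGCaMP8s in them can set off generalized seizures. I would rather miss small transients than record an epileptic circuit, so I will start with GCaMP6f.

Could I just inspect expression after three weeks? No, because trouble usually peaks during weeks six through eight and then recedes. Implants may bring it forward. My dilution pilot therefore needs the real implant and the whole three months, and I will take the least virus that works. If I truly need GCaMP6s, a fiftyfold dilution should be much safer, though I cannot assume it will be bright enough.

Would I notice seizures at the microscope? Only if they happened during a session. I will book weekly EEG, EMG and video, 24–48 hours at a time, including GFP mice. Little evidence supports any of these doses, so GCaMP6f gets monitored too, and any affected animal gets reported and analyzed separately.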